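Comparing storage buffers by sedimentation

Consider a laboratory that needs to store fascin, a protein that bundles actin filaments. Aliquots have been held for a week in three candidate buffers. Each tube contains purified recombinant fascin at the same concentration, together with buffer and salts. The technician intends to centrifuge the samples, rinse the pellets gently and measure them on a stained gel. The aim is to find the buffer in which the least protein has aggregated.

Before interpreting a pellet, ask whether the normal protein has any way of getting into it. In tissue extracts, an actin-binding protein can sediment on filaments that withstand mild detergent and high salt. This functional material may so outweigh the aggregates that the pellet signal falls while aggregation rises. Such extracts need a harsher preparation, shown to remove actin and retain a known aggregate.

These tubes contain no actin or other large binding partner. Native fascin alone stays in solution, so ordinary sedimentation is appropriate.

1. Mix each aliquot gently and reserve a portion as the total. Include freshly prepared, clarified fascin to establish the background, and a heat-aggregated portion to confirm recovery.
2. Centrifuge equal volumes under identical conditions, for example at 20,000 × g for 20 minutes at 4 °C.
3. Remove and save each supernatant without touching the pellet, which may be invisible.
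4. Rinse each pellet once with its own cold storage buffer and centrifuge again.
5. Dissolve the pellets in SDS sample buffer. Run equivalent proportions of total, supernatant and pellet, and measure the bands within the linear range of the stain.
6. Calculate the sedimented fraction as P / (P + S), where P and S are the pellet and supernatant signals. Check that their sum is close to the total, since a shortfall suggests losses during handling.
7. Compare the buffers using several independently stored aliquots of each.

The buffer with the smallest fraction has produced the least sedimentable aggregate. Small oligomers can remain in the supernatant, so size-exclusion chromatography is a useful further check if they matter for the intended use. Strong detergent washes offer no advantage here. With no filament-bound protein to remove, they would only risk dissolving real aggregates and making a poor buffer look satisfactory.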